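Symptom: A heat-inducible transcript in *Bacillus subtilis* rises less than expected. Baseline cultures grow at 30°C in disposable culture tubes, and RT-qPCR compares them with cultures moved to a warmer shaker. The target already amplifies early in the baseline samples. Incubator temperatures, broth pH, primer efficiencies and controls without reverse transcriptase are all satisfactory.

Remedy: Check the vessel before redesigning the assay. Regrow the baseline in glass, starter included, alongside several tubes from your current lot, matching temperature, fill and shaking. Keep that lot only if it agrees with glass within replicate variation. Test every new lot, because one product can vary.

Reason: Correct temperature does not guarantee a quiet gene. Some plastics raise cool-grown *Rhodococcus equi* vapA mRNA by tens of times, hiding most of its induction. Whether your *Bacillus* gene responds similarly is unknown, and the glass comparison will tell you.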